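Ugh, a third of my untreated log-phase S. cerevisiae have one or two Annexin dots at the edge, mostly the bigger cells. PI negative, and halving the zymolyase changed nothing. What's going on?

Those are most likely bud scars, where healthy yeast can expose phosphatidylserine. Bigger cells are usually mothers, and roughly half a log-phase culture carries a scar, so a third is plausible. Dots alone aren't evidence of apoptosis.

To confirm it in your strain, split your next preparation for two checks:

- Counterstain with calcofluor white to see whether the dots sit on scars (chitin rings), necks or emerging buds.
- Stain with 5 mM EGTA replacing calcium. Persistent dots mean nonspecific sticking, so use less conjugate, spin out aggregates and add 1% BSA. Disappearing dots suggest real local lipid exposure.

Then ignore dots on rings and score PI-negative cells with continuous rims or dots outside scars, tallying the two separately against untreated controls. Keep dots on solid chitin spots, since wounds also collect chitin and may reseal before PI enters. Stick with microscopy for now, because a cytometer can't distinguish those patterns.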